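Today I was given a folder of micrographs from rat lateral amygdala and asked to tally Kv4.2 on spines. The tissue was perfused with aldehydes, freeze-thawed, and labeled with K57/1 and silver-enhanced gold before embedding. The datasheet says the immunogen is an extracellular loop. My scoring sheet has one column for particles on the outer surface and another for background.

That sheet would put most of the real signal under background. In tissue fixed this way, K57/1 labels the cytoplasmic side despite its extracellular immunogen. I cannot dismiss inner particles as scatter from large grains, since peroxidase and replica labeling point the same way. I will add an inner-surface column and score both sides wherever the membrane is cut squarely. Support for this pattern is limited, so I will request matching knockout sections and a C-terminal antibody run. If the inner label disappears in the knockout and matches that antibody, I count it.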